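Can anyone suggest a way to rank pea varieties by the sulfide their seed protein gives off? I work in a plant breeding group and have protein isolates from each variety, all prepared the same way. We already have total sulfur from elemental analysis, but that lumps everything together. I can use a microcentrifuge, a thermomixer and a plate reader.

Most people would reach for NaOH plus a reducing agent such as ascorbate, reasoning that sulfur bonds have to be reduced. Skip the ascorbate. Base liberates sulfide without help, and at 80 °C in NaOH you get much less with ascorbate present.

For each isolate, start with 0.5 mg in 50 µL. Your base is 100 µL of 0.4 M trisodium phosphate, which is more consistent than NaOH. Don't substitute potassium phosphate, which precipitates the detergent. Include 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate while everything is still cold, as most of the signal disappears if zinc arrives after the heat. Close the lids and give them 45 minutes in the thermomixer at 95 °C.

Spin, wash the pellets three times with PBS, and run a methylene blue sulfide assay on them at 663 nm, treating standards and blanks alike. Rank by nanomoles per milligram of protein.

These conditions rest mainly on albumin, so try several heating times and an albumin spike with your peas. You'll be ranking alkali-labile sulfur, which includes sulfur from disulfides.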